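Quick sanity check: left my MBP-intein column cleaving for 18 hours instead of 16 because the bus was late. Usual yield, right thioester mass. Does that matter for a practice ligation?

No, that's fine. Sixteen hours is just a convenient overnight incubation, and these cleavages are routinely left longer. The only real concern would be a little more hydrolysis, and your usual yield and correct thioester mass say you're in good shape.

Go ahead with the ligation as planned. Keep the eluate on ice and use it today, or snap-freeze aliquots for later. Save a little unligated protein to run beside the reaction, since adding a short peptide gives only a small gel shift on something the size of MBP.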